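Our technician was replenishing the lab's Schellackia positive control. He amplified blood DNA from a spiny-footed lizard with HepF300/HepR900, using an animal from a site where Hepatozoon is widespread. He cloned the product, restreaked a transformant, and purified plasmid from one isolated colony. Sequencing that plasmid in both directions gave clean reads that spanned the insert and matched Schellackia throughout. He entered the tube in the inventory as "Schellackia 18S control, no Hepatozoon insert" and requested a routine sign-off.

The entry can be signed as written. A clean Schellackia sequence deserves caution when it comes from a HepF300/HepR900 product sequenced directly from an animal's DNA. The extract may contain both parasites, and the primers favor Schellackia enough that Hepatozoon can leave no mark on the trace. In that setting, Hepatozoon status stays unknown until a hemogregarine-specific PCR, melt-curve qPCR or positive smear resolves it.

What he sequenced, however, was plasmid from a single restreaked colony, and his label describes only that plasmid. Its copies descend from one cloned molecule, so there is no mixture of parasite templates in which one could outcompete the other. Reads covering the entire insert in both directions are the normal proof of a clone's identity, and he has them. The donor lizard may also have carried Hepatozoon, but that would not change the contents of this tube.

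He should measure the concentration, prepare aliquots and put the control into use without any further Hepatozoon test.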